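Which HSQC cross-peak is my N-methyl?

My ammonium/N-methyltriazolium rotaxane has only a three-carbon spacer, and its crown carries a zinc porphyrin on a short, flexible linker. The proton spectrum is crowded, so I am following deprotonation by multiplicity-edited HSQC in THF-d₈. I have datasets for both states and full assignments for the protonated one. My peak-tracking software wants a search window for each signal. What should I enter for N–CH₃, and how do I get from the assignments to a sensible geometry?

Most people would draw the axle extended and copy an upfield window from an undecorated shuttle. That will probably miss your peak. Center a generous proton window about 0.6 ppm downfield of the starting position, and use the carbon shift and edited phase to distinguish the methyl from crown methylenes.

The likely reason is that the protonated dication folds tightly, placing the porphyrin over the unoccupied triazolium. When the crown arrives, the fold loosens, and the methyl loses more shielding than it gains. Even short linkers can form a turn. THF should behave much like dichloromethane, and HSQC reports the same proton shifts as a one-dimensional spectrum.

I would work in this order.

1. Model each state and ask what the porphyrin can touch by folding.
2. Locate the ring without using the methyl. Deprotonation should move the triazolium C–H about +1.5 ppm, the CH₂ next to it about +0.7 ppm, and the CH₂ groups on either side of the ammonium about −1.2 ppm. If those agree, it switched.
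3. Repeat the experiment on a porphyrin-free analogue, where the methyl should move upfield. In your own compound, look for changes of 0.1–0.4 ppm remote from both stations, which also suggest folding.
4. For geometry, run repeated conformer searches on both states, for example with CREST and GFN-xTB. Retain closed, half-open and open structures, sorted by solvent-accessible surface area and contacts at zinc.
5. Rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can change the order. Normalize the weights exp(−ΔG/RT) to obtain populations, and check that the populated structures account for your unusual shifts.

The folding picture comes mostly from implicit-solvent calculations on a narrow family of compounds. Trust the downfield direction more than the exact number or any single computed geometry.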